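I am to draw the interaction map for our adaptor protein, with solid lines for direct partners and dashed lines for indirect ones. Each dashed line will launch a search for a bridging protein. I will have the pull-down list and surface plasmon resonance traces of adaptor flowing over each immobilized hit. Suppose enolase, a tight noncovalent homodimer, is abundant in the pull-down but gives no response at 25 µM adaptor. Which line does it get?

A hasty dashed line could send us hunting for a bridge that doesn't exist. That trace would only tell me about assembled enolase. Commercial glutathione S-transferase on a chip ignores truncated prostacyclin synthase until a short pH pulse removes half the immobilized signal, and then binds it. I can't assume enolase does likewise, but I should find out before drawing.

I'll request lightly coupled enolase beside an unrelated dimer, with loading and binding recorded before any acid. If it stays blank, we'll pulse both. My opening attempt, not a proven recipe, will be 10 mM glycine at pH 3 for 30–60 seconds. Back in running buffer, each signal must be halved, or we adjust and repeat. Then we'll inject adaptor at 0.1–1 µM, higher if necessary, and an unrelated protein at matching doses.

Similar binding in either control would mean stickiness. Continued silence would lower enolase's priority without proving a bridge. Specific, dose-dependent binding would justify making a monomeric mutant and verifying its fold. I'll leave the line unassigned until that mutant binds specifically, and then draw it solid, marked "monomer, in vitro."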